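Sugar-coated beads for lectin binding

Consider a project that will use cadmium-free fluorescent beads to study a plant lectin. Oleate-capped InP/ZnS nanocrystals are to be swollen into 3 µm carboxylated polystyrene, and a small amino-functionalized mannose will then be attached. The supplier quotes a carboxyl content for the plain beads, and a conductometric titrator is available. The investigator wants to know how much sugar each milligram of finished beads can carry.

A quick calculation of one sugar per titrated carboxyl would overstate the coating, and weak binding might then be blamed on the lectin. Titration counts acid groups that protons can reach, and only some of those will couple an amine.

Nanocrystals can widen the gap. In 2 µm non-crosslinked carboxylated polystyrene, loading with oleate-capped CdSe/CdS leaves dots near the surface and lowers small-amine coupling by between a third and two-thirds, while raising the titrated total. Titration is about three times too high before loading and about ten times too high afterward. Obstruction of carboxyls by the dots is one possible cause. Whether InP/ZnS produces a similar loss is unsettled, so those fractions should not be used as correction factors. The place to start is a direct assay of the loaded beads, with plain beads alongside as a check.

First, activate 5 mg of each for 1 hour in MES, pH 5, with EDC and sulfo-NHS in excess. Transfer them to phosphate, pH 8, and react overnight with 0.2 µmol of N-APPA, an amine with a cleavable pyridyl disulfide. Wash away unbound reagent, then incubate for 45 minutes in a measured volume of 4 mM TCEP. Remove the beads and read the liberated 2-thiopyridone at 343 nm. Loaded beads processed without N-APPA provide a blank for anything they shed.

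Capacity in nmol/mg equals (A × V × 10⁶)/(8,000 × l × m). Here A is the corrected absorbance, V the volume in mL, l the path in cm and m the mass in mg, while 8,000 M⁻¹cm⁻¹ is the molar absorptivity. If A were 0.60 for 1 mL, 1 cm and 5 mg, the capacity would be 15 nmol/mg. The reporter supplied caps the answer at 40 nmol/mg, so verify saturation with a larger dose.

Size a small mannose coupling from the loaded beads' saturated value, and scale up once that batch binds the lectin.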